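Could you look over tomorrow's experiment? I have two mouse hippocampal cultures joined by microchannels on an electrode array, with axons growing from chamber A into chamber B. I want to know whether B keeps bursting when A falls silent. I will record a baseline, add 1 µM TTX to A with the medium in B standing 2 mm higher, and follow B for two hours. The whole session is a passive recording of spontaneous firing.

Go ahead with TTX. It causes trouble when you stimulate axons in the channels, because it can apparently seep in against the flow and disable them. That experiment calls for CPP and CNQX upstream instead. You are only recording spontaneous firing, so those axons do not need to stay excitable.

Keep B's level higher, discard the first 20 minutes after handling, and confirm that A is silent. Then compare B's bursting with its baseline and with a sham medium exchange.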